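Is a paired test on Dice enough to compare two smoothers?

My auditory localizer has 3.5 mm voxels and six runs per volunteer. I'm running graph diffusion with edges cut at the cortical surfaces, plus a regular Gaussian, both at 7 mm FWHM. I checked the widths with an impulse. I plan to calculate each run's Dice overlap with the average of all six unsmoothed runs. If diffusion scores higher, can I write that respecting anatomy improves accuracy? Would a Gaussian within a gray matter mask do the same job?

That test can't support the claim, because diffusion could score higher simply by smoothing less. Your impulse verified the spread along surviving edges. At 3.5 mm, cortex is roughly one voxel thick, so that spread may take in only about a third as many voxels. A masked Gaussian has the same problem.

Add two conditions: no smoothing, and a regular Gaussian that removes as much noise as your diffusion does. To find its width, generate a few hundred unit-variance white noise volumes and run them through each volunteer's pipeline, resampling included. Take 1/variance across the outputs at each gray matter voxel, which is the effective number of voxels averaged. Reduce the Gaussian's width until the medians agree. Scanner noise isn't spatially white, so see whether your model residuals have similar variance as well.

Also leave the tested run out of your reference, since shared noise probably rewards whichever method does least.

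If diffusion beats the narrower Gaussian, you have evidence for anatomy. If both lose to no smoothing, write that the winner harmed agreement less.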